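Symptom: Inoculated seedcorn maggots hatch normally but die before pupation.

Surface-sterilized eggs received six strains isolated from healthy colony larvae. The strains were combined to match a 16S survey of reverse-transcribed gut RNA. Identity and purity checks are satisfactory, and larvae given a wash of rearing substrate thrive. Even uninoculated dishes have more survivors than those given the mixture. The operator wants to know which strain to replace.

Keep the strains for now, and rebuild their proportions from a DNA survey. Ribosome content differs among taxa and growth states, so RNA reads can overstate the leader, understate its partners, or favour another taxon entirely. Survival below the germ-free level signals harm, which wrong ratios alone can cause.

1. Extract DNA from replicate gut pools with a bead-beating soil kit and sequence 16S V3–V4.
2. Divide each member's mean relative abundance by the sum for the chosen members. Add members if this lifts the leader far above its surveyed range.
3. Grow the strains separately, bring them to equal viable density in nutrient-free buffer, and combine volumes by share. Base the total dose on plate counts of the natural feeding substrate.
4. Retest survival and weight in replicate dishes beside both controls. Normal hatch does not clear a mixture.
5. Culture survivors' guts, since a skewed inoculum can persist. If larvae still struggle, reduce the dominant strain before replacing any.

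Support for this fix is limited and results vary among laboratories, so let the retest decide whether it suits your colony.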